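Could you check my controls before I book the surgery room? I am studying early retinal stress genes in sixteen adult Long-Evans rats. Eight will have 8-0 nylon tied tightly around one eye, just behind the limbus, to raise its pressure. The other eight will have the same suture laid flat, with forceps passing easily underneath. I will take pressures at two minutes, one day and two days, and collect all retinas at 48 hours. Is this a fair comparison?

Yes, go ahead as planned. A flat sham becomes a problem when it stays on for weeks, because the loop appears to tighten and can produce sustained hypertension within three to five weeks. Experiments that long need very loose shams with visible gaps. You collect your retinas at 48 hours, well before that rise develops. Lay the sham sutures flat without indenting the globe, use your scheduled readings to confirm that they stay near baseline while the tight sutures raise pressure, and compare gene expression between the groups as usual.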